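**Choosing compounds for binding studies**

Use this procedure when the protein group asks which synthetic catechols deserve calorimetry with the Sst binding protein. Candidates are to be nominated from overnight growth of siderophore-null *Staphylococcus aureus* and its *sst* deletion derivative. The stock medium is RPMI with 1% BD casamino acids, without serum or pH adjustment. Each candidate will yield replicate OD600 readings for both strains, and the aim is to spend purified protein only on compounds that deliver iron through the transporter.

1. Supplement the stock medium with heat-inactivated horse serum, starting at 0.2%. Without serum, this parent gets iron through Sst with no ligand added and outgrows the mutant. Inactive compounds can then look transporter-dependent, and active ones can show little benefit.
2. Use washed cells and a single lot of casamino acids, so that carryover and lot changes do not shift the baseline.
3. At several serum levels, grow both strains with no ligand, with excess FeCl₃ and with 200 µM norepinephrine. These cultures reveal background growth, defects unrelated to iron and working catechol uptake, respectively.
4. Adopt a level at which neither strain grows unaided, iron restores both, and norepinephrine restores only the parent. This step matters most, because it makes growth depend on the candidate.
5. Test the candidates alongside those controls. Within each strain, subtract OD without the candidate from OD with it, so that no existing difference is credited to the compound.
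6. Send for calorimetry the candidates that reproducibly raise the parent's OD and leave the mutant's at baseline.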